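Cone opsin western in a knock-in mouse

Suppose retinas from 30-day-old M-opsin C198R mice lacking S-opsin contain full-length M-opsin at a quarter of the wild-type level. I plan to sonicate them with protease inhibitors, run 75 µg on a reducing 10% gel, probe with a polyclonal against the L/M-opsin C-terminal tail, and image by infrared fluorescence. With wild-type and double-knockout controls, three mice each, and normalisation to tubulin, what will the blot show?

Let's imagine that we get an empty mutant lane, although wild type is strong, the double knockout is clean and tubulin is even. With the protein present at a quarter of normal, we would have lost it at a step that treats mutant and wild-type opsin differently, which none of those controls would reveal.

Working backwards, we first reach the antibody. Could C198R destroy its epitope? Cysteine 198 lies in the second extracellular loop and forms a conserved disulfide, so replacing it disrupts folding. But our antibody recognises the C-terminal tail, well over a hundred residues away, and SDS and reductant largely remove the folding difference. The full-length mutant carries the same tail sequence, and a polyclonal would have to lose most of its binding to hide it. That is very unlikely.

One step earlier, we reach sample preparation. Misfolded opsin could aggregate and be discarded in a pellet or stick in the well, while tubulin runs normally. This is more credible, but most of the mutant would have to be lost selectively to erase a band at a quarter of a strong wild-type signal. Sonication followed by reducing SDS buffer should recover most of it, so a modest underestimate is likelier than disappearance. We can limit that by avoiding a hard spin before adding detergent and by solubilising without boiling, which aggregates opsins. Cones are only about 3% of mouse photoreceptors, but 75 µg with infrared detection should give us enough signal.

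So we should see a clear wild-type band at roughly 40 kDa, no corresponding band in the double knockout, and a fainter but detectable mutant band at roughly 25% of wild type after tubulin normalisation. Immature glycosylation may make the mutant run slightly faster, so we should quantify a region wide enough to include it. The plan should work as it stands.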